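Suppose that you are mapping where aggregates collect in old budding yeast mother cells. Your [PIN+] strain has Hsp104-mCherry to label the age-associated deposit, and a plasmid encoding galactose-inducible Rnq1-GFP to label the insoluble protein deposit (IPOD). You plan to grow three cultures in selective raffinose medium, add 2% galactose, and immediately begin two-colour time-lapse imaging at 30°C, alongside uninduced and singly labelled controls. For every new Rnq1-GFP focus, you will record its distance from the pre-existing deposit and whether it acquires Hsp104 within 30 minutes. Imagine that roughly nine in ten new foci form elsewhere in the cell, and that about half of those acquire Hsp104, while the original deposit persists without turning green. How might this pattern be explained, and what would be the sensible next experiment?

The simplest explanation is that the age-associated deposit and the Rnq1-containing IPOD are separate structures, both of which can recruit Hsp104. The sensible next experiment is to repeat the imaging in cells lacking Hsp42, which helps assemble the age-associated deposit but is not needed for Rnq1 amyloid to aggregate. Losing the age-associated deposit while retaining Rnq1 foci would show that they also have different assembly requirements.

If the original deposit were the destination for Rnq1 aggregates, it should turn green as new protein accumulates. Instead, it persists unlabelled while about 90% of foci arise elsewhere. The remaining tenth could easily lie nearby by chance in so small a cell. Hsp104 acts on both amyloid and disordered aggregates, so its arrival at half the new foci means only that they are chaperone substrates.

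You might wonder whether overexpression sends Rnq1-GFP somewhere that native Rnq1 would not go. High levels can certainly increase the number and size of foci. To overturn this reading, however, they would have to keep the fusion out of a deposit that normally takes up Rnq1. In a [PIN+] cell, existing Rnq1 amyloid seeds the addition of new molecules, so extra protein should make such a deposit easier to label. You are also watching from the start of induction, when levels are still low. The deposit's failure to turn green throughout is therefore good evidence that it is distinct from the IPOD.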